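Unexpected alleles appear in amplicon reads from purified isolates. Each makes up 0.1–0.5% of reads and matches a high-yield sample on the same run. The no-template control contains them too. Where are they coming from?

Most likely they are reads from the high-yield sample assigned to the wrong index. Index hopping commonly occurs at this level, especially with single or combinatorial indexes, and would affect the no-template control too. The alternative is physical carryover between wells or contaminated index primers.

To distinguish them, demultiplex again including index combinations you never used. Similar read counts there, with affected samples sharing an index with the donor, support hopping. Concentration in neighbouring wells, or a target-sized product in the control before pooling, suggests contamination.

For hopping, use unique dual indexes, remove free primers with an extra bead cleanup and pool equimolarly. For contamination, repeat with fresh reagents, away from PCR products.

Your dominant allele calls should stand. Filter below about 1 to 2%, and resequence separately any isolate whose minor allele matters.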